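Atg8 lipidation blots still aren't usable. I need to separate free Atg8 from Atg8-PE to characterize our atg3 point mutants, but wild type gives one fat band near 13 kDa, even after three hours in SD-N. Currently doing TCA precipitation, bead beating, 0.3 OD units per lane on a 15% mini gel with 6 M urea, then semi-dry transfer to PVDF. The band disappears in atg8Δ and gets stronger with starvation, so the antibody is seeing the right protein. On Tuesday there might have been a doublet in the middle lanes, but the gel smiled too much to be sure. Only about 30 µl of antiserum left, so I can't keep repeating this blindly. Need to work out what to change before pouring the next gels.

My best bet is poor resolution, with uneven heating blurring Tuesday's doublet. I'll pour 15% gels with fresh 6 M urea, dissolved without heating, flush the wells, and fill spare lanes with sample buffer. Then I'll run at about 100 V in a full tank at room temperature, until the 10 kDa marker nears the bottom. Atg8-PE runs faster.

Overloading or residual TCA could also fatten the band, so I'll wash pellets twice with cold acetone and compare 0.1 and 0.2 OD units.

The pilot needs only starved wild type beside atg3Δ, which marks free Atg8. If they still don't separate, I'll move to a longer gel before running mutants.

To stretch the antiserum, I'll probe just the strip below 20 kDa in a sealed pouch and keep the dilution at 4 °C with 0.02% azide for reuse.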